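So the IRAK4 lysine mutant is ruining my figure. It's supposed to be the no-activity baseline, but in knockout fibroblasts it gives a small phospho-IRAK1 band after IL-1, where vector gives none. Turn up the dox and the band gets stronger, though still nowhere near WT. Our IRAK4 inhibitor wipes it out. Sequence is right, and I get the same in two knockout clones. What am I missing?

Your mutant probably retains a little activity, given that the band tracks with dox and disappears with inhibitor.

1. Lysine substitutions can leak, especially to arginine, and IRAK4 has adjacent lysines at 213 and 214. Remake it as D329A or the K213A/K214A double, and compare at matched, near-endogenous expression.
2. Less likely, inactive IRAK4 scaffolds IRAK1 autophosphorylation, and your inhibitor also hits IRAK1. Titrate a selective compound such as zimlovisertib, roughly 10 to 300 nM. Loss of the band at low doses favors residual IRAK4 activity.

The quickest check is reprobing your lysates for IRAK4 phospho-Thr345/Ser346, where signal in the mutant supports leakiness. If D329A gives the same phospho-IRAK1 band, scaffolding becomes the better explanation.

For the current figure, use vector as baseline, show the inhibitor lane and label the mutant kinase-impaired.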